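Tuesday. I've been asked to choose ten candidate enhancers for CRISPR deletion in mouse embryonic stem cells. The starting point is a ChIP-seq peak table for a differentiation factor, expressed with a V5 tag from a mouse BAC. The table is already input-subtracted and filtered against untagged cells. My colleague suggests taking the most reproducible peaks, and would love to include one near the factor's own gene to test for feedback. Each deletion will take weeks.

Before ranking anything, I need to think about what else that BAC brought in. It carries a long stretch of flanking DNA, and all those reads land on the native locus. One extra copy on top of two means 1.5 times the coverage, and so 1.5 times any background left after subtraction. Untagged cells wouldn't show that boost. Every tagged replicate would, so ranking by reproducibility could spend several deletions on nothing.

I'll get the clone's ends and take everything between them off the candidate table. Then I'll derive the motif from the surviving peaks. A removed peak can compete again only with evidence of its own, say a convincing match under a well-defined summit. I should also scan random peak-width windows across the clone, since a match means little if they often have one.

The hoped-for feedback site gets the same treatment. Without support, I'll call it unresolved.

This precaution has thin evidence behind it, so I'll check whether the interval really is more crowded than its flanks and short of motifs. The coordinates and exclusions will accompany my shortlist.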